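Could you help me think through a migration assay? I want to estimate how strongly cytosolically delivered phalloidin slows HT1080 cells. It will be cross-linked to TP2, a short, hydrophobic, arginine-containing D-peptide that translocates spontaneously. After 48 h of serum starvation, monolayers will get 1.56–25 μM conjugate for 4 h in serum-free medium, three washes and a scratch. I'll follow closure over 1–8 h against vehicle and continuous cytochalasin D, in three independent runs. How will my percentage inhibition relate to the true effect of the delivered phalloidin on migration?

If I got a misleading number despite good controls, what would they have missed? My first thought is carrier toxicity, since neither vehicle nor cytochalasin D tests TP2. To explain substantial inhibition, it would have to injure many cells or leave them impaired after washing. TP2 crosses membranes with little disruption, so I think that is unlikely over most of this range. I would check TP2 alone and dye exclusion at 25 μM, where the risk is greatest.

Could the effect fade after washing and make me underestimate it? Free conjugate may leave, but phalloidin binds abundant F-actin tightly and readily rebinds, which should retain much of the active dose over eight hours.

Could division be filling the gap? After 48 hours of starvation, and over such a short window, it should contribute little beside the crawling of these fast cells.

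I therefore expect my percentage inhibition to be a reasonable estimate of the delivered phalloidin's effect on migration, without a large bias either way. I would calculate it from the rate of gap-area loss relative to vehicle while the gaps remain open, using cytochalasin D as the reference for near-complete arrest. The dose axis will represent applied conjugate, since the cytosolic concentration is unmeasured.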